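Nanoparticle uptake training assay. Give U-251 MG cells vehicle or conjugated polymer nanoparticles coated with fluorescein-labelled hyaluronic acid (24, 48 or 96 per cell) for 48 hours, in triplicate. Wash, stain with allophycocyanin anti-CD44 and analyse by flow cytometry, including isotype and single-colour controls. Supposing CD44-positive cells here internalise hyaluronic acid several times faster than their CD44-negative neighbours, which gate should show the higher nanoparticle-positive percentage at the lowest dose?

I start from what surface phenotyping was built on: suspended blood cells, with distinct populations and markers that stay put. U-251 MG cells are mostly CD44-positive, so my negative gate will probably be a small, dim tail. Their marker is also the uptake receptor, so could the particles mask or remove enough CD44 to push loaded cells into that gate? They would have to hide most of it, and a few dozen particles per cell are unlikely to do that to such an abundant, replenished protein.

The method also assumes a stable fluorophore, whereas fluorescein dims in acidic endosomes. That could lower both percentages, but reversing their order would require much stronger quenching in CD44-positive cells, which I have no reason to expect.

I also wonder whether this long-cultured line still resembles a tumour. That matters for claims about patients, but the question concerns these cells, whose uptake difference is given.

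I expect the CD44-positive gate to show the higher nanoparticle-positive percentage at 24 particles per cell. Faster uptake takes more cells over the fluorescence threshold, and the lowest dose is the least likely to bring both gates near 100%. I would set that threshold with vehicle-treated cells and calculate each percentage within its own gate.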